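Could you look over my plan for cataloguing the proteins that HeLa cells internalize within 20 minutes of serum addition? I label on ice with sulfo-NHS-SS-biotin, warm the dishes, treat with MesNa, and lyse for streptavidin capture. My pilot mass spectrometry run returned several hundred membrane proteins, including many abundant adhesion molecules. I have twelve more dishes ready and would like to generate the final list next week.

Your warm-up is short, so many proteins will have moved only a little of their label inside. Any surface biotin that escapes MesNa binds the same beads, and an abundant adhesion molecule could make your list without entering the cell.

First measure how much this matters. Prepare unlabeled cells and three labeled samples: unstripped, stripped without warming, and stripped after warming. Fix, permeabilize, stain with fluorescent streptavidin, and run flow cytometry. Taking unstripped cells as the total, the never-warmed sample gives the residual fraction r, and the warmed sample minus that background gives uptake f. Cross-check r on a nonreducing blot against diluted, unstripped lysate.

The contaminating share is r(1 − f) / [f + r(1 − f)]. If both fractions are 2%, half the signal is background. HeLa residuals range from under 0.1% to about 2% between labs, so you need your own value.

For the final experiment, work at 0–4 °C after uptake, using PBS with calcium and magnesium.

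1. Chill for 10 minutes. Strip three times in darkness, for 10–20 minutes each, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
2. Rinse, quench with 5 mg/mL iodoacetamide for 10 minutes in darkness, and wash.
3. If contamination matters, block intact cells for 30 minutes with 25–50 µg/mL free streptavidin in PBS with 1% BSA.
4. Wash five times, because leftover streptavidin would mask internalized biotin upon lysis.
5. Lyse in reductant-free RIPA for 20 minutes, and clear at 18,000 × g for 10 minutes.
6. Dilute 1:4 in PBS with protease inhibitors, capture, and wash with detergent and high salt. Elute with 150 mM MesNa in PBS with 0.1% Triton X-100.
7. Subtract an identically processed, never-warmed control peptide by peptide, and distrust proteins near that background.

Evidence for blocking is limited, and labs' results vary. Titrate until never-warmed cells match unlabeled ones while warmed cells keep their intracellular staining.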